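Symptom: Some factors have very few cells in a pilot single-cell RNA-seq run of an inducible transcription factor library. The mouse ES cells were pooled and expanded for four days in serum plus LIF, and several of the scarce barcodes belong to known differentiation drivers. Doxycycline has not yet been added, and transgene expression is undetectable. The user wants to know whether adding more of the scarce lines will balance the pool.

Uneven counts like these arise from unequal DNA input, integration, or mixing during library construction. Strong factors can also become scarce after induction, because their differentiating cells divide slowly and die, which is why induced pools are first harvested at about 24 hours. Here the factors have never been switched on, so that explanation does not apply. Rebalance as usual. Multiply each line's original input by its desired share divided by its observed share, remix from the stocks, and confirm the proportions by barcode sequencing before induction.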